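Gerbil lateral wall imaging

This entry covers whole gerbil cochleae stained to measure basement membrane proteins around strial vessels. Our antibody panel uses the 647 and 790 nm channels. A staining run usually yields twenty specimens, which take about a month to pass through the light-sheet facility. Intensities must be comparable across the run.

1. Clear only the next session's specimens in dibenzyl ether, and image within a week. After one to two weeks, nonspecific strial fluorescence can exceed labelling at 647 and especially 790 nm, however durable the dyes.
2. If cleared specimens must queue, use ethyl cinnamate instead, because background stays steady for several weeks. Confirm that residual pigment does not hide your target.
3. Never rock the tubes, because the organ of Corti can rupture.
4. Follow strial brightness over time in controls lacking primary antibody, because these approximate mouse timings are unverified in gerbils.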